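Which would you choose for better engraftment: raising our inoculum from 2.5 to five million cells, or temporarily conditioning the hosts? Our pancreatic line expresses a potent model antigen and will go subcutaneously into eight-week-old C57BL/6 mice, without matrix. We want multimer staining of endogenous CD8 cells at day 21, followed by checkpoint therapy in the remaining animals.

**Best answer:** Your obstacle and your readout are one population at different times. Protecting a readout from the outset feels safest, but backfires when it can wipe out the experiment. Extra tumor cells would still face the first wave of CD8 killing, so you could lose grafts anyway.

Condition the hosts, specifically with 200 µg of depleting anti-CD8 intraperitoneally on day 0 and no further doses. Complete take is achievable this way. Near day 21, expect numerous intratumoral CD8 cells with exhaustion markers, probably because antigen is still available when depletion wears off. Wait longer, within humane limits, if blood counts remain low.

The therapy arm needs undepleted treated controls and CD103 staining of multimer-positive cells. Early immune blockade can cost you cures with radiation plus anti-CTLA4, and that combination is untested at your interval, so compare the groups directly.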